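A microbiome analyst might reasonably assume that finding most of a pathway's genes means finding the pathway. Yet in short bowel syndrome, stool can contain several genes for bile acid conversion and almost none of the products. Bacteria that cannot do the conversion probably contribute related genes.

Mouse geneticists face something similar when they use two marker genes, Tmem119 and Cx3cr1, to eliminate the brain's resident immune cells. Certain lung macrophages express both and vanish too. Each signature seems unique until the search widens.

Now take a question from a muscle laboratory.

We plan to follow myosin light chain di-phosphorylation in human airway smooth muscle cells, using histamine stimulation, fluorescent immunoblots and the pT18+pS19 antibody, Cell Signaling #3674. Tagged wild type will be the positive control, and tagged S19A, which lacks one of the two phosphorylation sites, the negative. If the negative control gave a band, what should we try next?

Here again, a detector is being trusted among candidates absent from its usual validation, and any that it accepts will pass for the target. Mutant protein phosphorylated at the remaining site, T18, could be the equivalent of the related gene or lung cell. The laboratory might then blame a sound construct.

In pig endothelial cells, this antibody does detect T18-phosphorylated S19A on blots, despite appearing selective in native lysates and cell staining. In airway muscle that is only a suspicion, since it depends on which kinases are active. Add T18A and T18A/S19A, which should both be blank. Then separate the proteins by phosphate number, using 10% gels with 30 μM Phos-tag and 60 μM MnCl2. If the S19A signal runs level with singly phosphorylated tagged wild type, located with a total light chain antibody, adopt the double mutant as the negative control.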